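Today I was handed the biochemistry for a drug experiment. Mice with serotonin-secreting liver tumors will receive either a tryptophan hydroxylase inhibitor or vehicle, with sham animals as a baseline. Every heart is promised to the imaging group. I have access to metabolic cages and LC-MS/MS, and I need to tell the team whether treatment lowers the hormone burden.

I first need a marker that separates vehicle mice from shams, or the drug will have no visible excess to reverse. My instinct is 5-HIAA, but in such mice it can sit near baseline while the right valves remodel. I could end up misjudging a useful compound.

Tail blood has already passed through the lungs and may hide the excess. A needle in the right ventricle could spoil the scans. I will therefore measure urinary serotonin directly.

I will collect each animal's last 24 hours of urine and freeze it immediately. Thawed samples will get ten minutes at 2,000 × g and 4°C, followed by acidification to pH 2–3. I will quantify unconjugated serotonin against a deuterated internal standard, checking sensitivity on sham urine. My endpoint will be ln[serotonin (nmol/L) ÷ creatinine (mmol/L)], compared across arms and plotted against right valve volumes.

The support for this is limited and inconsistent between labs, and drug response is a further extension. I will pilot both analytes in untreated tumor mice and shams before committing.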